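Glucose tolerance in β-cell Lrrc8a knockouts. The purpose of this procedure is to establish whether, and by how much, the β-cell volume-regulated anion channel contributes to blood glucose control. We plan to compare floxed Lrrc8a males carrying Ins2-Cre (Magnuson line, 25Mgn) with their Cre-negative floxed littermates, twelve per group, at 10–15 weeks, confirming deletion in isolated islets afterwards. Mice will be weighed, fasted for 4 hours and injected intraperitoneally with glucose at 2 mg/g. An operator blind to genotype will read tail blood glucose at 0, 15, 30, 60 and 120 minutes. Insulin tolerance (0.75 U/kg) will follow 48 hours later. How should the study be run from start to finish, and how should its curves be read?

The groups differ in both Lrrc8a deletion and the Cre transgene. This particular driver can impair insulin secretion and glucose tolerance without any floxed allele, and it carries a growth hormone minigene that alters islet physiology. Its effect varies with background but can rival the expected knockout phenotype. It also recombines in the hypothalamus. Neither confirming islet deletion nor finding normal insulin tolerance excludes these contributions.

As planned, a higher curve therefore could not establish or quantify the channel's role. Before starting, add age- and background-matched Ins2-Cre males with wild-type Lrrc8a, ideally littermates from heterozygous crosses. Alternatively, use an Ins1-Cre knock-in with its own Cre-only controls, which also largely avoids brain recombination.

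Then weigh, fast, inject and sample as proposed, adding plasma insulin at 0 and 15 minutes. Test insulin tolerance 48 hours later, with rescue glucose available, and confirm deletion in islets while checking the hypothalamus. Compare time courses and incremental areas under the curve primarily between knockouts and Cre-only mice. Excess glycaemia with reduced insulin release and similar insulin sensitivity supports a β-cell contribution. If both Cre-positive groups are equally intolerant relative to floxed controls, the transgene explains the difference.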